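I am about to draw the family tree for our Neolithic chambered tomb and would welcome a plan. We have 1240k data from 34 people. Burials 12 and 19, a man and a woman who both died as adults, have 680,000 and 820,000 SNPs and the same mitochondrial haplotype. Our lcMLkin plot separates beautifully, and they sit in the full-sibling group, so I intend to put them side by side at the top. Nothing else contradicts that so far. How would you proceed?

Hold off on that top row, because they could also be mother and son. An overestimated k0, the share of the genome lacking identity by descent, can land a parent and child in a clean sibling group at your coverage. The evidence is too limited to give odds, so test every first-degree pair now.

Run GLIMPSE on each individual above about 500,000 SNPs, followed by ancIBD. Plot segment count against total length for segments exceeding 12 cM. Mother and son will share almost the entire autosomal length, while brother and sister will share about three quarters in more fragments.

Next, trace pseudo-haploid mismatches per overlapping SNP along each autosome. Enlarge 1 Mb windows until their standard error, sqrt(p(1−p)/n) for rate p over n SNPs, falls well below a quarter of the tomb's unrelated rate. A level trace at 75% of that rate means parent and child. Long blocks at 50%, 75% and 100% mean siblings. Use secure pairs of similar coverage for comparison.

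Let two concordant results overrule lcMLkin, and otherwise report an unresolved first-degree link. If she is his mother, move her up a generation and check that his paternal relatives are unrelated to her, barring inbreeding.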